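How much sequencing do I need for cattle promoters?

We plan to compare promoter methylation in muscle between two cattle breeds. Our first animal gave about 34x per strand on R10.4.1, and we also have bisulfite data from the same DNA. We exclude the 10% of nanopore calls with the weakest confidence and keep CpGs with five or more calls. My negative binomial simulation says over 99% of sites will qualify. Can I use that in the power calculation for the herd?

Use your first animal's actual counts. Your simulation gives every call the same chance of rejection, whereas real rejections gather at certain sites, probably because their signal is ambiguous in nearly every read. Mean depth can barely move while about a tenth of island sites vanish. Simulating a higher average failure rate misses this, and deeper sequencing may recover little. The missing sites also seem to be mostly unmethylated, so averages over the remainder may run high.

Without a pilot, I would allow 10% island loss on top of ordinary coverage gaps. That allowance has slender support, from human DNA and one caller version, so measure it for cattle:

1. Set a single confidence threshold for the whole genome. Record total calls N and passing calls V per site, treating strands as you will in the breed comparison.

2. Group sites into islands, GC-content bins, and CpG-rich and CpG-poor promoters, dividing promoters at an observed-to-expected CpG ratio of 0.6.

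3. For each group, divide count(N ≥ 5 and V < 5) by all its sites. This is the key number your simulation misses. Report N < 5 separately.

4. Base power on the observed distribution of V in your target promoters.

5. Flag survivors where (N − V)/N exceeds the genome-wide discard fraction, here 0.10. Many cross that line by chance, but the group can be less accurate, so rerun the analysis without them.

6. If the losses matter, test a looser threshold or a different caller. Good performance from another caller does not establish that switching off your filter is safe.

7. Compare with your bisulfite data for lost, flagged and unflagged sites separately. Restricting the comparison to sites both methods report conceals the loss.

Measure again if you change model or chemistry, or pool strands. Return to random thinning only if per-site failure counts look binomial.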